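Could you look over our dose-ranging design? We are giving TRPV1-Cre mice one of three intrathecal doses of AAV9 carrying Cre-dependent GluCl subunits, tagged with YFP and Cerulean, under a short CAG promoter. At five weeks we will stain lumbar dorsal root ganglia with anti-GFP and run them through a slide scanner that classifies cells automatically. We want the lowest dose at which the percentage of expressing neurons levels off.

Keep the scanner, but give it slides labelled for the tag's mRNA by amplified in situ hybridisation, such as RNAscope. Tagged GluCl can be so scarce per neuron that antibody signal overlaps background. Your dose curve would then depend on the classifier's cutoff and probably run low.

Order an eGFP probe now, checking that it matches both tags. Cut fixed cryosections under RNase-free conditions, treat with peroxide and protease, and hybridise for two hours at 40°C. Amplify, develop with a tyramide fluorophore and add a neuronal marker. Include positive-control and negative-control probes in every batch.

Lock the scanner's exposure. Have the software outline neurons and accept those exceeding the negative-probe mean plus two standard deviations. Score roughly 300 or more per mouse.

Inject Cre-negative mice at each dose too, because extra positives could reflect leak. Your curve will describe mRNA for either subunit, which does not establish working channels.

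The evidence against antibodies is qualitative. To test yours, look for clearly separate positives and agreement with hybridisation on neighbouring sections.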